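A cell biologist would naturally assume that mouse serum draws cholesterol from macrophages much as human serum does. Yet the share passing through the transporter ABCA1 is severalfold smaller than that assumption predicts, possibly because mouse serum holds less of its preferred acceptor. An assay sized on human expectations may fail to resolve it.

A biochemist might equally assume that an intact RNA probe, dim in solution, stays dim in a gel. It can be bright there, probably because electrophoresis alters its quencher. A correction taken from solution then overcounts intact probe and understates cleavage.

The chemistry is unrelated, but each prediction errs toward the circumstances in which it was established.

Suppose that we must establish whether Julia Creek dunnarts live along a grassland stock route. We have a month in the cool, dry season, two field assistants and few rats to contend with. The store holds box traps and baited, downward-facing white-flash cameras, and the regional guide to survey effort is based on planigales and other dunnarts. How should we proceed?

The guide was also established outside the case at hand. Its species stand where human serum and the dissolved probe stood, and it will credit our target with their detectability. If the target is harder to photograph, we will stop too early and may declare it absent.

Analogy cannot choose the equipment, but field experience offers a starting point. Such cameras can record other small mammals readily while detecting this dunnart about a tenth as often per night as box traps. Reaching 99% detection takes over 8,000 camera-nights, against about 900 box-trap-nights.

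Plan on 100 boxes, 50 m apart, baited with peanut butter and bacon, for two seven-night sessions. Evidence from elsewhere is mixed, so check the ranking by alternating methods on an occupied grid. Divide independent dunnart detections by working trap-nights to obtain p, and report 1 − (1 − p)^n for any blank survey of n trap-nights.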